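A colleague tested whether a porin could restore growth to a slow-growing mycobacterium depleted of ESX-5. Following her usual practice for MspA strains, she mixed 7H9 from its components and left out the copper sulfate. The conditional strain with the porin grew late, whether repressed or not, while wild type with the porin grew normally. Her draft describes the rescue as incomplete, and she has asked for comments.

Her medium still contains zinc, and the ordinary 7H9 amount is enough to inhibit a porin-expressing ESX-5 knockdown. The delay without repression points that way. Healthy wild type offers no reassurance, because it tolerates the porin under these conditions.

She should remake the medium without either zinc or copper, keeping the iron, and compare all strains again within it. As this pattern rests on a single M. tuberculosis strain, she should also return each metal to separate cultures at 1 mg/L of its sulfate hydrate. Until then, the word "incomplete" is premature.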